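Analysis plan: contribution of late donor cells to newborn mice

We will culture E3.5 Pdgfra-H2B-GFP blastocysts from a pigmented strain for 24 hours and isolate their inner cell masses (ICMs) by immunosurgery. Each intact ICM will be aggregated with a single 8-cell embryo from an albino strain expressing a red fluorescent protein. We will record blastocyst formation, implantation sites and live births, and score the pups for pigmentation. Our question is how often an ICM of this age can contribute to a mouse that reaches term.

These counts arise from both donor potential and the geometry of each pair. A late ICM makes no trophectoderm and has two faces, epiblast and primitive endoderm (PE). When the epiblast touches the host, the exposed PE persists in place of trophectoderm, yielding blastocysts that may implant but do not reach term. Pooling randomly assembled pairs would therefore underestimate donor potential.

We will fix the geometry at assembly. In M2 containing 300 µg/ml phytohaemagglutinin, we will rotate each ICM under fluorescence until its green PE faces the blastomeres, and only then make contact. Pairs will be rinsed in M2 and placed individually in KSOM under oil, where orientation will be verified and logged.

Because support for this procedure is limited, a pilot batch will be stained for CDX2 at 48 hours. Success requires unbroken trophectoderm around all donor cells, with no surface GFP.

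The remaining pairs will undergo oviduct transfer to day-one pseudopregnant recipients at about 24 hours. The primary outcome will be live chimaeras per embryo transferred. Cavitation and implantation will be descriptive outcomes only.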